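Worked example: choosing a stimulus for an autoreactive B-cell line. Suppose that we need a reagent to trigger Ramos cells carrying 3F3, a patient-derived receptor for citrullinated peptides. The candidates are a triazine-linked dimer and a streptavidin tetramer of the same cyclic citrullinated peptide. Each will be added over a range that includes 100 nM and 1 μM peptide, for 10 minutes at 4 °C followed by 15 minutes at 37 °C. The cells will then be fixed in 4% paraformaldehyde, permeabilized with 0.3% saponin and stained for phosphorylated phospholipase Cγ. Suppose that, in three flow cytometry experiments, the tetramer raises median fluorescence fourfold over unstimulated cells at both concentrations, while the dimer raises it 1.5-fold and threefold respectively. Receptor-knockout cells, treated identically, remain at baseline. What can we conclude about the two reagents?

My first question is whether something besides receptor engagement could raise the signal. Peptide constructs can aggregate at higher concentrations, which might explain the dimer's rise at 1 μM. But nonspecific stimulation or staining should also appear in the identically treated knockout cells, and they stay at baseline. Aggregates would have to act only through the receptor, and I see nothing requiring that explanation, since a dimer can give this ordinary dose response itself.

Next I ask whether the comparison is fair. At equal peptide concentration, there are half as many tetramer molecules as dimers, so the dosing doesn't flatter the tetramer. The scaffolds also differ in spacing and flexibility, and those differences don't cancel. That prevents me from crediting valency alone, but it doesn't affect which reagent works better.

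I conclude that both reagents trigger receptor-dependent phospholipase Cγ phosphorylation, and that the tetramer is more potent under these conditions. It has apparently plateaued by 100 nM peptide, where it already exceeds the dimer at ten times that concentration. The dimer may still be climbing, so I can't say its maximum is lower. I would choose the tetramer at 100 nM peptide, which is 25 nM tetramer.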